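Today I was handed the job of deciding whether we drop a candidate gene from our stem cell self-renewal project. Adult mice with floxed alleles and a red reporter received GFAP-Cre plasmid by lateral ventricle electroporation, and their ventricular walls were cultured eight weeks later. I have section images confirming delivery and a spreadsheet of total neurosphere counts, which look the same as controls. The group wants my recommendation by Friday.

I first need to know whether the sphere founders ever lost the gene. They almost certainly did not, since this route mostly hits the ependymal layer and essentially misses their lineage, even with that promoter and chase. Unchanged counts are expected whatever the gene does in stem cells. Any red growth is probably just transient clusters of 5-10 cells. I will recommend keeping the candidate and repeating the deletion with tamoxifen in GFAP-CreERT2 mice. We should confirm gene loss in full-sized red spheres, then compare their passaging with induced controls.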